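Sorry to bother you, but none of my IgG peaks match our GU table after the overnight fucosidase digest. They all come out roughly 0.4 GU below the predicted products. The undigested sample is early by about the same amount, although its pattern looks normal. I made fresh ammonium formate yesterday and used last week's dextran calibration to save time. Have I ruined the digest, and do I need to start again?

No, your digest is very likely fine. The undigested sample is early by the same amount, which points to the chromatography and the old calibration. A small difference in the fresh buffer's concentration or pH can shift retention, and last week's ladder can't correct for that.

Equilibrate with the current mobile phases for about 20 column volumes, then inject dextran until two runs agree. Recalibrate and rerun both samples, with another ladder afterwards. If the buffer and conditions haven't changed since your sample runs, you can try simply reprocessing those data. The main undigested IgG peaks should return to within about 0.1 to 0.2 GU of your table. Keep the remaining digest frozen meanwhile.

If the offset survives recalibration, check the buffer against the recipe used for your table, typically 50 mM at pH 4.4, and remake it if in doubt. If successive ladders keep moving, allow more equilibration, then check column temperature and pump delivery.

You can already judge the digest by comparing your two traces directly. Removing core fucose should move the main peaks roughly 0.4 to 0.5 GU earlier than their undigested counterparts. That is awkwardly close to your calibration error, so hold off assigning peaks from the table until the new ladder is in.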